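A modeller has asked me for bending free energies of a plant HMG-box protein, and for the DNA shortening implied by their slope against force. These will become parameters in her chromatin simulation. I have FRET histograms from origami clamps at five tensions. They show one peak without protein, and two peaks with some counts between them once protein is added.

Her slope depends on those middle counts, because background scored as bending flattens it. My blanks cannot reveal signals needing both protein and origami, so I will first measure the labelled DNA with protein, off the carrier. If the counts vanish there but persist on origami across sequences, proteins and tensions, zero included, I will give them a fixed-area Gaussian and exclude it from ΔG = −kT ln(A_bent/A_unbent). Varying that area tests the slope. If they survive off the carrier or follow tension, I must investigate before sending two-state parameters.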